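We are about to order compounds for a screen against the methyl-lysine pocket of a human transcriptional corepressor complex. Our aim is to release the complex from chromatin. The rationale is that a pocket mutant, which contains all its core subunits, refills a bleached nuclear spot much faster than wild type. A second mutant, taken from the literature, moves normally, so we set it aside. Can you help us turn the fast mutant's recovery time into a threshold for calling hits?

Hold the order until you know why that mutant is fast. A complex can retain every core subunit while losing a contact with a slow partner, such as a DNA-bound repressor. In that case, even a perfect pocket inhibitor might never reach your threshold.

Purify wild type and both mutants through the same unmutated subunit. Blot for endogenous recruiting proteins, divide their signals by the amount of complex recovered, and compare across replicates. Then test your actual constructs for methylated peptide binding and pocket-dependent repression. The literature mutant may move normally simply because its pocket still works.

If that mutant proves binding-dead and keeps its partners, the pocket probably does little to set bulk mobility. Suspect an extra defect in the fast mutant, and reconsider the screen, since blocking the pocket is unlikely to release most of the complex.

If only the fast mutant is binding-dead and its partners are intact, confirm its behavior with an independent, validated substitution. You can then use it as the positive control and set a threshold beyond the variation among vehicle-treated wells.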